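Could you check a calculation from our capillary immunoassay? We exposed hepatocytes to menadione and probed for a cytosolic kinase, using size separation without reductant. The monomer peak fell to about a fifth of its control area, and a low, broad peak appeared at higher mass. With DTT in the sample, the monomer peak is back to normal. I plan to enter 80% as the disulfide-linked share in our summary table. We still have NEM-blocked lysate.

Such traces can arise when oxidation links some molecules while leaving many at monomer size, invisible to the antibody. Adding DTT beforehand reverses both changes, so your 80% could be mostly hidden monomer.

Separate first and reduce afterwards, using a diagonal slab gel. Run the lysate without reductant, excise the lane, and soak it in 500 mM DTT at 65 °C for 15 minutes. Run it into a second gel and blot. Measure the monomer spot on the diagonal (D) and the spots level with it released from larger species (C). Enter C/(C + D) as a rough estimate.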